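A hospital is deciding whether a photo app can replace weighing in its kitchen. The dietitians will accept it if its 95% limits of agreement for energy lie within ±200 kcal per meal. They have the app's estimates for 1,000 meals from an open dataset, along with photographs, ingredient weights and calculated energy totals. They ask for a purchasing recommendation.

The acceptance rule rests on a standard deviation, and the references are sums of recorded weights. One bad butter entry could therefore decide the purchase.

Write d = app − reference. The limits are mean(d) ± 1.96 × SD(d). When k of n references are inflated by E, those differences shift by −E, taking the SD from s to approximately sqrt(s² + kE²/n). An unbiased app with s = 75 kcal passes at about ±150 kcal. Add one 10,000 kcal error among these meals and it fails at about ±640 kcal.

Verify the references before calculating any differences. Search mass and nutrient distributions for impossible meals, test ingredient amounts against normal servings, and check their sums. Review suspect meals in the photographs, correct only what independent evidence establishes, and recalculate their totals. Preserve real large meals, exclude irreparable ones, and list all changes.

Give the hospital limits from both original and corrected references, with the numbers affected. Base the recommendation on the corrected limits, without removing any meal simply because the app got it wrong.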